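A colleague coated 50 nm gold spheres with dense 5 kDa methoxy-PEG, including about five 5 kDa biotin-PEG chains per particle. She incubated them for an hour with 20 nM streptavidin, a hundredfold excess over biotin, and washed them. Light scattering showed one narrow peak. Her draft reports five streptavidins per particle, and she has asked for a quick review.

A small ligand on a chain as long as its densely packed neighbours is mostly buried. Streptavidin can then bind at roughly 10²–10³ M⁻¹s⁻¹, against 10⁷ in solution. Occupancy follows f = 1 − exp(−kCt), so concentration C and time t matter, however generous the excess. Her conditions predict only about 1–7% occupancy, leaving most particles empty. Light scattering would look much the same either way.

She should remake the particles with a 3 kDa background so that the 5 kDa tether protrudes. If the coating must stay, she should start with micromolar streptavidin.

Those rate constants are inferred from limited evidence, so the draft needs a functional measurement. She should load protruding-biotin particles at tenfold concentration steps until their activity plateaus, giving a reference. After washing and matching particle concentrations, she should measure initial capture on a biotin surface, well below the transport limit, and subtract a blocked control. Assuming capture scales with protein count, mean loading is at most m = 5 × (rate/reference rate). She should report this with the corresponding empty fraction, exp(−m).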